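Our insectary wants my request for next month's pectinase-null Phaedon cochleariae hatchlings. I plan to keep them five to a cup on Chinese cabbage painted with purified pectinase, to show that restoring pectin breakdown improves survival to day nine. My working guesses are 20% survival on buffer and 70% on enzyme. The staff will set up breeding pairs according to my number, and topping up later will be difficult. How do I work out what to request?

The survivors in an enzyme-fed cup will owe their lives partly to catalysis and partly to receiving protein at all. Boiled pectinase and bovine serum albumin (BSA) both lift these larvae above buffer, though less than active enzyme does. My guessed 50-point gap is therefore wider than the one I need to detect, and an order based on it would be far too small.

First, I'll budget for four simultaneous groups: buffer, active enzyme, boiled enzyme that I have assayed as inactive, and BSA. The proteins go on at equal mass, with the same wetting agent throughout. Active against boiled measures catalysis, and BSA against buffer measures the protein benefit.

Second, I'll ask for spare hatchlings now to pilot buffer against BSA at my enzyme dose, in several cups each. I'll record survival and leaf eaten per living larva. Better survival on BSA means planning for a narrower gap.

Third, if the request is due before I can pilot, I'll provisionally put the protein controls halfway, at 45%, and also try 35% and 55%.

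Fourth comes the arithmetic. For 80% power at a two-sided 5% level, each group needs roughly n = 7.85 × [p(1 − p) + q(1 − q)] / (p − q)², where p and q are the two survival proportions. Against 70%, controls at 35%, 45% and 55% need about 30, 60 and 160 larvae. Using buffer would have suggested only a dozen. I would still care about a 15-point catalytic gain, so I choose 160.

Fifth, cupmates aren't independent. I multiply by 1 + (m − 1)r, where m is larvae per cup and r is their correlation. Assuming r = 0.05 gives 192, which rounds up to 39 cups per group.

Unless a pilot changes those inputs, I'll request 780 hatchlings for the main run.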